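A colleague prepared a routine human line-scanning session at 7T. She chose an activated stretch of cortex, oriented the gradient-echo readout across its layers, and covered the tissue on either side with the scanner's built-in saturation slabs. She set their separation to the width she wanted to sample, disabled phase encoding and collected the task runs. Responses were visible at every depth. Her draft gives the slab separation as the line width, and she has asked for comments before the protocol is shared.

The stated width needs a measurement behind it. Saturation fades over a distance of roughly the slab thickness divided by the pulse's time-bandwidth product, so head-covering slabs can leave a line several times wider than drawn. Everything that survives is summed into the laminar profile, and visible responses do not rule this out.

No universal correction exists. A +4 mm gap yields around 7–9 mm on some installations, whereas others get there only when the slabs overlap. Pulse design, thickness and local B1 may contribute, but the explanation is unsettled.

She should collect phase-encoded images with her task timing, including one without saturation. Slabs of thickness T belong at ±(T + G)/2, where G is the signed gap. Beginning at or just above her intended positive gap, she should lower G stepwise, passing below zero only while the centre keeps enough signal. That condition matters because the slabs also suppress the line, and even a positive gap can cost over a third of its signal.

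For each image, she should average about ten profiles across the line and record full width at half maximum, retained centre signal and leakage (outside signal over total signal). Leakage needs calculating against both the measured and intended widths, as the measured boundary makes broad lines look clean. She should adopt the narrowest setting with adequate temporal SNR and report its measured width, probably 6–9 mm. Her existing runs need the width measured at their original gap.

That suffices for broad activation in flat cortex. Smaller targets need four programmed Shinnar–Le Roux bands, which can achieve about 4 mm. The inner pair sit 3 mm apart, each 15 mm thick, with time-bandwidth product 19, duration 7.8 ms and flip angle 110°. The outer pair use 120 mm, 2.7, 3.8 ms and 120°, with their soft edges clear of the line. Root flipping reduces peak RF power, and TR should be near 250 ms because SAR becomes restrictive around 200 ms.

Either protocol should require a saturated, phase-encoded check of width, centring and residual fat at each visit.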